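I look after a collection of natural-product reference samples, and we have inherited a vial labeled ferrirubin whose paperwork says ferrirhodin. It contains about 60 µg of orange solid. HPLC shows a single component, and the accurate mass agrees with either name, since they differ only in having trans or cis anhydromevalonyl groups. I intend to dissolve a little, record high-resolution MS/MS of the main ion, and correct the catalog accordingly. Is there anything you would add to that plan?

The usual identity check is to fragment the substance as supplied, but your orange solid is the iron complex, and both candidates give similar spectra in that state. Add an iron-removal step.

Take a trial portion in water and treat it with excess 8-hydroxyquinoline at 60 °C for half an hour. After five extractions with chloroform, desalt the aqueous material on C18. Isolate the metal-free [M+H]⁺ at m/z 958.47, apply about 35% normalized collision energy in an ion trap, and confirm the pattern at other energies.

Enter ferrirubin (trans) if a rich spectrum features intense 828.399, formed when internal hydroxyornithine (130.074 Da) leaves and all three acyl groups stay. Enter ferrirhodin (cis) if stepwise acyl losses of 112.052 Da dominate, at 846.42, 734.37 and 622.32. Ferrirhodin's ligand can also give a faint 828.410 through loss of acyl and water, so check the mass difference at a resolving power near 100,000.

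Note in the catalog that the geometry comes from MS/MS. Validation of this rule is limited, and an unclear pattern needs comparison with authenticated material.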